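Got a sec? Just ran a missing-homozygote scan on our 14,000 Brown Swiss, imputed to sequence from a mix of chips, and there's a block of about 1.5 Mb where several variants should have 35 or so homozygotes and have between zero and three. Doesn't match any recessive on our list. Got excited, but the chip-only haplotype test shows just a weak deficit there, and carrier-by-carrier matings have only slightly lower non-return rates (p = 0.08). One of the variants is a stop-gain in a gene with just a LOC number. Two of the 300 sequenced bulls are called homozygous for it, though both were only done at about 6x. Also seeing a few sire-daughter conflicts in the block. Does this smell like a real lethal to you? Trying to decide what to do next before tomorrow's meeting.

It smells more like a local genotyping or imputation artefact, though a lethal is still possible. A lethal doesn't cause sire-daughter conflicts, and one at your implied frequency of 5% would usually show in the chip haplotypes. The two bulls settle little, since heterozygotes can be miscalled at 6x, and the fertility result is inconclusive.

I'd consider these, in order:

1. Imputation may be missing the homozygotes. Blocks with few chip markers and unusually dense sequence variants can impute badly even when the chromosome average looks fine, probably because duplications or extreme polymorphism leave haplotypes that the markers can't distinguish. Check regional accuracy by masking sequenced bulls to chip density and imputing a fifth at a time, withheld from the reference. Distrust the deficit if the correlation with their sequence calls is below about 0.7 in the block. Also split observed and expected counts by chip. If the deficit is mainly in animals on sparse chips, drop badly clustering markers and reimpute.

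2. A deletion, duplication or assembly error may be distorting the calls. Look at depth, mapping quality and split reads in the bulls, plus chip intensities. A deletion makes carriers look homozygous, which would explain the conflicts, and could itself be harmful. It would need its own assay, while misplaced markers need removing before reimputation.

3. It may be a real recessive that is incompletely penetrant or sits on a haplotype with a common, healthy twin. Either would dilute the chip and fertility signals, and direct genotypes would sharpen the analysis.

Before tomorrow, open both bulls in IGV, do the split by chip, and confirm that the conflicting pairs match elsewhere in the genome. Good reference reads would undermine the homozygous calls. Count chip markers and sequence variants in 1 Mb windows and compare the block with the chromosome median. Few markers with excess variants would favour an artefact, without proving it. Also check whether the LOC gene is expressed and has a conserved orthologue, since stops in pseudogenes or doubtful gene models are usually harmless.

At the meeting, call it an unvalidated candidate and ask for direct genotyping of both bulls, the imputed homozygotes and about 50 to 100 live offspring of confirmed carrier pairs. A quarter of those offspring should be homozygous if it's harmless. Finding none with a validated assay would be strong evidence, while healthy homozygotes would rule out that stop as a fully penetrant lethal. Pull stillbirth and calf survival records too, because non-return rates miss later losses. I wouldn't flag carriers to breeders yet.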